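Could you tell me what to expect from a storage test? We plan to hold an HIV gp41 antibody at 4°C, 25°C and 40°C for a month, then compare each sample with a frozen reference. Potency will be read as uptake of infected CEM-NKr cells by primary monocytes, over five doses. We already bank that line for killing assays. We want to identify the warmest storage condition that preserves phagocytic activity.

You are looking for a loss of function with a test article borrowed from another job, so the first question is whether intact material gives any signal. Cells can kill things that they cannot engulf. Where the target is too big to be taken in, damaged and undamaged antibody will look identical, because neither has any activity to show.

In your design, the monocytes are smaller than the CEM-NKr cells they are meant to consume. All four curves, including the reference, may lie at background. You might then discard a good batch or, if you only test for differences, declare that a month at 40°C does no harm.

This line can give no measurable phagocytosis even with an active antibody, and its size is probably responsible. Results are inconsistent across laboratories, so try your frozen reference on both the line and primary CD4+ T cells now.

Make those smaller primary cells your default. Use them activated, three to four days after infection, when 10–40% p24-positive is sufficient. Combine 30,000 coated targets with 90,000 monocytes for three hours, starting at 0.05–1 µg/mL antibody. Require the reference to rise clearly above an irrelevant isotype, then compare stored samples on the rising part of its curve.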